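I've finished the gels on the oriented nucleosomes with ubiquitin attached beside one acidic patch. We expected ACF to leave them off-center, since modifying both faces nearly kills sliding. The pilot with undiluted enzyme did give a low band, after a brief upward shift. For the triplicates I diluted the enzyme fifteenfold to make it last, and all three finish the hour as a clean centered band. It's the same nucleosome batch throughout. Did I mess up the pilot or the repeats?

Probably neither. My bet is that the diluted reactions caught the nucleosomes passing through the center on their way to the far end. With less ACF than nucleosome, that intermediate can look final, and moving on can take overnight to days. The pilot's rise and fall fits that route, and if rate scales with enzyme, an hour at fifteenfold dilution equals only four minutes of the pilot. Check whether that is roughly when its upward shift appeared.

To settle it, run a diluted reaction for an hour, split it three ways, and sample for another hour:

1. Bring one part to the pilot's ACF concentration, with fresh ATP. If the band drops, redo the triplicates at that concentration.
2. Give another only ATP. If that restores movement, add an ATP regeneration system.
3. Leave the third alone. The timing with ubiquitin is uncertain, so also sample at about 4, 17, 48 and 90 hours, beside a no-ATP control kept equally long. A slow drop means it just needed time. A stall lasting days, despite fresh ATP, suggests the dilute ACF loses activity, so dilute just before use in low-binding tubes with 0.1 mg/ml BSA.

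If extra ACF leaves the band centered, repeat the pilot with a fresh aliquot beside free DNA, starting material and a no-ATP control, in case its low band was disassembly.

For the final triplicates, use the pilot's concentration, sample at 0, 0.5, 2, 5, 15, 30 and 60 minutes, and save enzyme by shrinking the volume. The two ends can comigrate, so confirm the destination by restriction site accessibility.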